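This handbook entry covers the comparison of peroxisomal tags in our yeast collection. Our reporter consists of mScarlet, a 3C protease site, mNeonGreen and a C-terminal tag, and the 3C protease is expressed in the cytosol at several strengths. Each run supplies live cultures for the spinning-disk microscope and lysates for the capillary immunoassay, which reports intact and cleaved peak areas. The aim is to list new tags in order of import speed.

1. Use the capillary peaks only to confirm protease activity. Peroxisomes take up folded complexes, so protease may accompany the reporter and cleave it inside, masking differences as large as tenfold. This is inferred, so compare peaks against images to see whether your runs are affected.
2. Image live cells at 100× with constant, nonsaturating settings. Freed mScarlet stays wherever it was cut off, so its position reveals whether import came first.
3. Segment peroxisomes on mNeonGreen, because that half always carries the tag.
4. Subtract background, then divide mean peroxisomal mScarlet by mean cytosolic mScarlet. This ratio, B, approximates relative concentration.
5. Compute the approximate imported fraction as f = Bv/(Bv + 1 − v), because amounts depend on volume. Use 0.0085 for v, the peroxisomal volume share, and remeasure it if peroxisome abundance changes.
6. List tags by descending f at one matched protease level with signal in both compartments, since protease strength also shifts f.
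7. Verify that red fluorescence is punctate without protease and diffuse without a tag, so that cytosolic signal can be attributed to early cleavage.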